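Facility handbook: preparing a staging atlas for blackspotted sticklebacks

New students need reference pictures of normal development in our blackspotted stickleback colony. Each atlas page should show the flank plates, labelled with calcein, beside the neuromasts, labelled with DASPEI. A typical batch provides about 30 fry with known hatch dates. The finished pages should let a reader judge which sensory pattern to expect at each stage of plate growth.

An atlas made quickly by double staining the same fry every week could present missing label as normal anatomy. Successive DASPEI treatments have been reported to give unreliable neuromast staining in sticklebacks.

1. Assign six fry to plate tracking and the rest to single portraits. This separation matters most, since it keeps earlier DASPEI exposure out of every picture.
2. House the six individually and bathe them weekly in 0.2% calcein for 10 minutes. Calcein tolerates repetition and shows when portraits are due.
3. For each portrait, stain an unused fish with calcein, then with 0.025% DASPEI for 15 minutes one or two days afterwards. Rinse and photograph it, capturing both structures together.
4. Move that fish to a retirement tank so nobody restains it.
5. Arrange pages by plate count, since plating begins at varying lengths. State that the sequence combines different individuals.
6. Check the restriction by comparing fry restained over a complete series with equally developed siblings stained once. Support is informal, varies among laboratories, and may not extend to this species.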